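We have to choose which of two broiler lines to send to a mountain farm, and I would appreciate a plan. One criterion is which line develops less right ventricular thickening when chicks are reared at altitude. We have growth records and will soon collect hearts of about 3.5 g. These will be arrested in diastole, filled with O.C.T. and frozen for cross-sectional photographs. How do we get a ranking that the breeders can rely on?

Your ranking depends first on keeping the right walls whole. Filling to end-diastolic volume seems natural, but even the smaller volume of one heartbeat can rupture them during freezing, most likely because the medium expands after the tissue stops yielding. If thinner walls fail more readily, the surviving hearts could also understate the difference between lines.

Start by weighing each heart. Its predicted stroke volume is 0.175 × M^1.05 mL, with M in grams. **Inject half of that into each ventricle**, which means about 0.33 mL at 3.5 g, and aspirate anything beyond it.

Before committing valuable samples, freeze and slice a few extra hearts from each line. Support for the half fraction is limited, and your chicks or freezing method may need another. Decrease it if you see a split right free wall or medium outside the chambers. Where a cavity has caved in, rule out leakage before increasing it. Then fix a single fraction for both lines.

Set each heart straight along its long axis before freezing, as an oblique plane mimics thickening. Advance through it transversely, 500 micrometres at a time, photographing the face on the holder with a scale. Use the last two consecutive levels on the way to the apex where the muscular right atrioventricular valve remains visible. At both, take the mean of ten well-spread measurements per free wall. Exclude torn hearts and record how many each line loses.

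Finally, divide thickness by the equivalent diameter, 2 × √(A/π), where A is total section area, and average the two levels to give one right-wall value per chick. Compare the lines with a confidence interval, including lowland controls if you want to attribute thickening to altitude. Tell the breeders that this index compares identically prepared hearts and need not reflect their thickness in life.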